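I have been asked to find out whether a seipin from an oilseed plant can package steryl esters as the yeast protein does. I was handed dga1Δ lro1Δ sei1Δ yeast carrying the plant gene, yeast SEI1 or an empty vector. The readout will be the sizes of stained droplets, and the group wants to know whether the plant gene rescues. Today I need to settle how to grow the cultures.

Most people would start at 30°C, but droplets in this background are then so small and infrequent that even the empty vector could look rescued. I will grow everything for 24 hours at 37°C, which boosts steryl esters and droplet numbers and makes missing seipin obvious. Before scoring rescue, I need viable stationary cultures, more droplets in the SEI1 strain than at 30°C, and a clearly abnormal empty-vector size distribution. I cannot assume the plant protein tolerates warming, so I will also check its abundance at both temperatures.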